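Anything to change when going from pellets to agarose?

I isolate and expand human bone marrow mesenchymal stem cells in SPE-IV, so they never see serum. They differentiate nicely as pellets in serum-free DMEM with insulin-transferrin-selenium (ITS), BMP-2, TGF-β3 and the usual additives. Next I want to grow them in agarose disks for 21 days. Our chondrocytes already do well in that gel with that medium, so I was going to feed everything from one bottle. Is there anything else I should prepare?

Yes, prepare a separate bottle for the stem cells, with 5% SPE-IV in it. That means 5 mL per 100 mL of finished chondrogenic medium, with everything else at its usual final concentration. Use it from embedding through day 21, feeding daily for three days and then every two to four days.

Marrow stem cells raised without serum can be dying in agarose by day 10 in the very medium that suits their pellets. Your chondrocytes offer no reassurance, because they tolerate those conditions. Losing anchorage and cell contact may be the cause, though that is unproven. A little expansion medium keeps the stem cells alive and still lets them differentiate. I wouldn't assume ITS+ with albumin does the same, since the protective ingredient hasn't been identified.

The evidence is viability staining from one lab at one dose, so check it yourself. Grow a few disks without SPE-IV and compare live/dead staining around day 10. Stain the gels undigested, as releasing the cells may itself kill them. At day 21, confirm differentiation by staining for intracellular procollagen IIB.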